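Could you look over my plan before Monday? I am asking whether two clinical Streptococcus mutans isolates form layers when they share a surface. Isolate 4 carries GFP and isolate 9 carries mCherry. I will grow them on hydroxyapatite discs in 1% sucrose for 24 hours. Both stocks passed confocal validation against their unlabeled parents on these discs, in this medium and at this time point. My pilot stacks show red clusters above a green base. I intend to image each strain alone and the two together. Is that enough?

Go ahead with the pair you have and the three cultures you propose. Extra strains are needed when a construct is untested in a given isolate and condition. Limited evidence indicates that an mCherry construct can cause aggregation in one S. mutans isolate while sparing another, and normal growth or biomass cannot exclude that. In that position, you would make both colors of each isolate and compare their solo architectures before pairing them. Your exact strains have already passed by imaging under the conditions you will use, so that question is settled.

Set up each strain alone and a 1:1 mixture, all at the same total inoculum, on three separate days. Record five or more stacks per disc with consistent settings. For each channel, calculate height, volume per area and overlap with the other channel. Use side views to judge whether red really lies above green.

Finally, compare each strain in the mixture with its own single culture. You can read a reproducible shift as a response to the partner.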